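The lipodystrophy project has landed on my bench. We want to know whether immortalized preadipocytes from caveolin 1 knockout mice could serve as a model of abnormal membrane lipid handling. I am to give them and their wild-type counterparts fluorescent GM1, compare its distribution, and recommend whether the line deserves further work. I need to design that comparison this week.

A standard quick pulse could make me discard a useful model. Some immortalized embryonic mouse fibroblasts lacking caveolin 1 show glycosphingolipid buildup in late endosomes or lysosomes after hours, yet nothing unusual at 15 minutes. Even there, labs report differing results, so I must check our preadipocytes myself. I'll compare 15-minute uptake with 3 hours of 5 µM BODIPY-GM1 at 37 °C followed by a 1-hour chase, measuring LysoTracker overlap on coded images. If labeling is comparable and knockout overlap exceeds wild type only after the long load, I'll recommend developing the line.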